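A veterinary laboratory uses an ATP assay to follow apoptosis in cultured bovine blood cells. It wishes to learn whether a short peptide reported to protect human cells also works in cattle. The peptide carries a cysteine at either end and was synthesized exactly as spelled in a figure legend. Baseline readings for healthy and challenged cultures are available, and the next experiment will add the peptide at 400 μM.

A quick verdict of failure could blame the species for a difference in chemistry. Legends often omit terminal caps, and a cysteine-ended peptide that protects when acetylated and amidated may be destructive without them. Compare the certificate with the original methods. If the ends are free, expect harm at 400 μM and obtain capped material. Because support for this warning is slight and tolerance varies among cells, try both forms on unchallenged bovine cultures across 10–600 μM. Attempt rescue only at concentrations that retain about nine-tenths or more of the blank-corrected untreated signal.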